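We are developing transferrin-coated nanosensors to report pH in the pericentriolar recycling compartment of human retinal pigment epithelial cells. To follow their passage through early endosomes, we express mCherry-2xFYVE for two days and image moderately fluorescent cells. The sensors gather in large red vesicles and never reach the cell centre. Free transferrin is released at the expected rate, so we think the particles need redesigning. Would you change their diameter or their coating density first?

Keep the particles as they are until you have tried them in untransfected cells, because their destination may be missing. Expressed 2xFYVE sequesters PI3P and, like a Vps34 inhibitor, can disperse the Rab11a compartment. This also happens at lower expression, and free transferrin still leaves normally, apparently by a direct route from early endosomes.

1. Set up untransfected, mCherry-only, double C215S mutant and active-probe cultures.
2. Give parallel wells either sensors or labelled free transferrin for 45 minutes.
3. Fix, stain Rab11a and γ-tubulin, and search whole confocal stacks for a cluster at the centrosome.
4. Calculate three-dimensional Manders overlap as the cargo signal within Rab11a-positive voxels divided by total cargo signal, after background subtraction.

If the cluster and central delivery vanish only with the active probe, drop it and stain endogenous EEA1 instead. If free transferrin reaches the cluster in probe-free cells but the sensors do not, redesign is justified.

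The probe effect is known from mouse fibroblasts, so this comparison is also your test of whether it extends to your cells and cargo.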